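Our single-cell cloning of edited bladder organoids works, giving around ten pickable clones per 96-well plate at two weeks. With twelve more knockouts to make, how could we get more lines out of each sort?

I'd sort in bulk and pick afterwards, since cells usually grow better with neighbours. Seed a few hundred live singlets per 20 µl dome, pick well separated organoids at 10 to 14 days, and expand them individually. Check for mixed clones by amplicon sequencing, and reclone any doubtful ones.

If you need documented single-cell origin, keep your format, as 10% is respectable, and sort three or four plates per gene. Use actively growing cultures, minimal TrypLE, a 100 µm nozzle and 10 µM Y-27632 from dissociation through the first week. Try 50% filtered conditioned medium on half a plate, and look again at three weeks for slow clones.

Also check each pool's editing before sorting. At 80% frameshift alleles, ten diploid clones should include about six knockouts, which is already enough.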